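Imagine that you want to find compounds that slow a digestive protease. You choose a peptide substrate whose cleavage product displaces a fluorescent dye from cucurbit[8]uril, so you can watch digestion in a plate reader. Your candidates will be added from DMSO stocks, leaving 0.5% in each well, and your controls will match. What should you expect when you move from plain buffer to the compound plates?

You cannot yet count on keeping your signal. We know that a related reporter, cucurbit[6]uril with DSMI, is dimmed by DMSO and loses most of its assay window at 0.5%. The solvent probably competes for the cavity, though that has not been settled. Your larger host may be far more tolerant, so for you this is a risk to check.

Why won't the controls take care of it? Subtraction removes an offset, but if wells with and without product look almost alike, subtraction cannot pull them apart. And half a percent sounds small until you convert it to about 70 mM, beside a micromolar reporter.

So spend one plate, and leave out the protease. Read your reporter at 0, 0.005, 0.015, 0.05, 0.15 and 0.5% DMSO, in triplicate, with and without the expected amount of cleavage product. Look at the gap.

If it remains near its solvent-free size and well above noise, stay with one well and matched vehicle. If it collapses, use aqueous stocks, or digest separately and dilute to the highest harmless DMSO level. Then screen once product is detectable and the Z-factor exceeds 0.5.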